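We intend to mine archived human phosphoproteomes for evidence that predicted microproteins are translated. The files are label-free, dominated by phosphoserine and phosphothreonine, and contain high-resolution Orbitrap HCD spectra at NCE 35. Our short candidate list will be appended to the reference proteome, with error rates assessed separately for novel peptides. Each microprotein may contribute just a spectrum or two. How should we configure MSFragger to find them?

False discoveries hiding among well-known proteins are the standard objection, and your separate error assessment addresses that. I would attend to the gap between the molecule that enters the instrument and the pieces that reach the detector. If part of it is usually shed on the way, modelling all the places where it might have remained adds many guesses and little information. Those guesses probably lift the threshold for acceptance, though nobody should treat that explanation as proven.

In these files the shed part is phosphate. Any search that carries it as a variable modification, including a hybrid that also allows its loss, will tend to identify fewer spectra. With so little evidence per microprotein, one missed spectrum could leave a real product listed as undetected.

For HCD at this energy, make phosphate entirely labile. Overall, that gives roughly 15% more label-free matches than hybrid, although your few candidates may not gain in proportion. Take phosphate out of the variable modifications, switch on labile mode, and restrict offsets of 0, 79.96633, 159.93266 and 239.89899 to S, T and Y. Make no exception for peptides with several phosphates, since the summed offset can establish their sequence. Add delta mass localization with a −18.01056 fragment remainder, and leave neutral loss removal on, because ordinary water loss imitates that remainder. Validate with Percolator, apply your 1% FDR filters, and examine every microprotein spectrum for a convincing backbone series.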